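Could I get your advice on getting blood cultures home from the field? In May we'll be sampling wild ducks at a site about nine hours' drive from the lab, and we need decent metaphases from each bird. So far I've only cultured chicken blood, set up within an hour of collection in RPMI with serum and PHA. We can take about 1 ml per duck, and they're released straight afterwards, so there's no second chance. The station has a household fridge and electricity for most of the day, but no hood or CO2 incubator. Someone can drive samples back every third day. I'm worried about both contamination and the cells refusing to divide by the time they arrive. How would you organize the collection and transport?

I'd carry chilled whole blood home and culture it in the lab, bleeding as close to each departure as possible. Aim for under 48 hours to culture, since three days will cost you metaphases.

1. Rehearse on domestic ducks now, holding blood for 0, 24, 48 and 80 hours. Compare PHA with concanavalin A and pokeweed mitogen, because your chicken conditions may not transfer.
2. Swab the skin with 70% ethanol, let it dry, and draw into a sterile heparinized syringe. Avoid EDTA. Split the blood between two sterile septum vials, so nothing is opened.
3. Prefill one of those vials in the lab with 2 ml of HEPES-buffered RPMI, 10% serum and penicillin/streptomycin, to support the cells through longer waits.
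4. Hold at 4 to 8 °C in an insulated box inside the fridge, with water bottles to buffer power cuts. Transport with wrapped cold packs and a logger, as freezing ruins samples.
5. Culture each vial separately on arrival at 39 to 40 °C for about 72 hours, with colcemid at 0.1 µg/ml for the last hour. Stagger the harvests by a day.

If stored blood fails the rehearsal, inoculate sealed tubes of complete medium on site, using a battery-backed egg incubator. Permits allowing, also take a growing feather into antibiotic medium, since pulp fibroblasts give you that second chance.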